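Dear colleague,

Have you ever wondered why RNA from sputum can carry bacterial DNA after passing through a column designed to remove DNA? The bacteria probably stay whole in the mild extraction buffer, keeping their contents out of reach. Smashing them with ceramic beads beforehand solves it. Even a good treatment fails on whatever stays sealed away, which brings me to your project.

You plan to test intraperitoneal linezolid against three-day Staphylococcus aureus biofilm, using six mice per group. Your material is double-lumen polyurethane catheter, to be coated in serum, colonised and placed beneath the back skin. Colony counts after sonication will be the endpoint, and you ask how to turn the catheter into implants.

Your target, too, could end up sealed away. If you simply chop the catheter into tubes, nothing will flow through them, and tissue and immune cells will block both channels. Those plugs would probably protect the biofilm as bacterial walls protect DNA. Linezolid might get through, but if it doesn't, you could dismiss an active drug.

Please cut 0.5 to 1 cm lengths and split them lengthwise before inoculation, checking that both channels are open. Lay each piece with its opened lumens facing down against the tissue, controls included. Then run a small vancomycin-versus-vehicle pilot, which should show a reduction on these opened pieces before you commit mice to linezolid.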